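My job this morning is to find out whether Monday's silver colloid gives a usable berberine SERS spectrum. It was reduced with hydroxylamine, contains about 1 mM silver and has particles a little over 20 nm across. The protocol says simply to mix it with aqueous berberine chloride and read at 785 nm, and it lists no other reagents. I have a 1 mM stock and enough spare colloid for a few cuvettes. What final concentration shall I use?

There is no salt in this protocol, which means berberine has to build the aggregates as well as supply the spectrum. That makes the useful range narrow. I should expect nothing at 0.1 µM, a maximum around 1 µM, and only a fraction of that maximum at 10-100 µM. Excess cation may reverse the particles' charge, though this is unconfirmed.

So I will dilute the stock fiftyfold to 20 µM, add 50 µL to 950 µL of colloid and measure at once, integrating 1242-1308 cm⁻¹.

I could calculate monolayer coverage as c = Nπd²/a, from molar particle concentration, diameter and molecular footprint. However, uncertainty in N puts the answer anywhere from about 0.2 to 5 µM, which is no help.

Extinction is more useful. The band near 700 nm should be strongest at the best dose, whereas merely seeing it would not exclude an overdose. Since the optimum is only coarsely known, I will compare fresh 0.5 and 2 µM mixtures of equal age before calling Monday's batch a failure.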